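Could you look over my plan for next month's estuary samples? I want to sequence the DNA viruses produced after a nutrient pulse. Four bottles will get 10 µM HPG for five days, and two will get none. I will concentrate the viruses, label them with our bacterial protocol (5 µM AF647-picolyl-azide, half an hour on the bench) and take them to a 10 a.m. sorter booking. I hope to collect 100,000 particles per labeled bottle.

Your labeling protocol was made for bacteria. A virion holds far less protein and sits near the sorter's detection limit, so that recipe could hide real production. Move the booking to the evening and allow six hours for the click reaction, with fiftyfold less dye and no oxygen. This can raise signal and lower background, with DNA still suitable for sequencing.

Wash each concentrate three times with 0.02 µm-filtered PBS on 100 kDa filters. Bubble every solution with argon to preserve Cu(I). Prepare fresh 250 µL reactions containing 0.1 µM dye, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM sodium ascorbate. Leave them closed, with little headspace, in darkness at room temperature.

Afterward, wash again, add SYBR Gold, keep at 4 °C and sort within 12 hours. Set the AF647 versus side scatter gate from your HPG-free bottles, clicked equally long. Lyse by liquid nitrogen freezing and alkali, then run multiple displacement amplification.

Experience with this timing is limited, so first compare 30 minutes with six hours on labeled and control aliquots.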